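Proboscis extension is used to find which odours in a blend a honeybee has learnt best. At training strength, all may score alike, probably because a strong smell triggers the reflex even from a faint memory. Dilution can separate them.

Similarly, inhibitors of Yersinia protein secretion can be sought with a reporter gene that dims when secretion stops. Modest inhibitors can leave it bright, probably because dimming requires a severe block. Both tests give a full signal from a weakened process.

**Exercise.**

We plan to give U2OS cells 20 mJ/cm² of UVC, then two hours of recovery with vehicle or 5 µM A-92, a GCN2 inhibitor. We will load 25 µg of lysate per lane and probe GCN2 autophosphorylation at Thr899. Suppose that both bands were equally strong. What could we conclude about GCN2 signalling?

**Solution.** The verdict rests on one signal, and a signal that needs little activity stays high through a large loss. Like the bee's reflex or the bright reporter, Thr899 phosphorylation can persist, even with phosphorylation of GCN2's substrate eIF2α blocked. Slight residual activity may explain this, though that is untested. We cannot conclude that the drug failed.

Laboratories report mixed results, so check in your cells. Run vehicle and twofold steps from 1.25 to 20 µM, with and without UVC, and measure phospho-eIF2α (Ser51) over total eIF2α. Excess drug can itself raise this ratio. Choose the lowest dose that prevents the UVC-induced rise without lifting the unirradiated baseline, however strong Thr899 remains.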